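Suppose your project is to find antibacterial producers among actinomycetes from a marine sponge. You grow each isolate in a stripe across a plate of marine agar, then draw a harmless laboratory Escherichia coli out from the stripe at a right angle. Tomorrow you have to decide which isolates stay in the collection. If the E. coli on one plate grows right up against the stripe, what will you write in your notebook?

Many of you want to write "inactive," but so far you have looked at only a few millimeters of agar. An indicator can thrive beside a producer that inhibits it. Klebsiella pneumoniae on ISP7 agar grows close to certain Streptomyces and is partly or completely suppressed farther out. We know this for one reference strain with cave isolates, so treat it as an open possibility on your sponge plates, without expecting it.

Looking costs very little. Grow an inactive isolate on the same marine agar for the same time, and swab all the plates from one standardized suspension. Now set test and control side by side and run your eye to the very end of the streak. Where does growth fall below the control? Where does it recover? Is that stretch bare, or merely thin?

If you suspect your own swabbing, make replicates in both directions. Activity comes back at the same distance while the controls grow evenly.

So write "gap zero," add the position and severity of any inhibited stretch, and keep every isolate that has one.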